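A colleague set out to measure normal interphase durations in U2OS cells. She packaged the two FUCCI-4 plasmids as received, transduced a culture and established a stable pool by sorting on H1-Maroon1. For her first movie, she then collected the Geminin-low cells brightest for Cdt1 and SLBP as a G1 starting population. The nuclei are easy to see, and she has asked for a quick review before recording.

Both sorts risk enriching for cells that cycle poorly. Stable lentiviral H1-Maroon1 can slow U2OS growth, while the highest combined Cdt1 and SLBP signals often mark quiescence or senescence. She should delete the histone fusion before repackaging and select with a separate antibiotic marker on each vector. The remaining three reporters identify G1, S and G2. Her G1 gate should take low Geminin, moderate SLBP and modest Cdt1, leaving out the brightest cells. Support for the histone effect is limited, so she should check both pools' growth against parental cells.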